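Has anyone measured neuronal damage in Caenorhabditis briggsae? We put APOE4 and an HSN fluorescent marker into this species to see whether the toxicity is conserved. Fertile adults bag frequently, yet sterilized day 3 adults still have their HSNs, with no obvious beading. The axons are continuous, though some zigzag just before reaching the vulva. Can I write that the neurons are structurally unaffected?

The zigzags lie in the stretch that egg laying requires in C. elegans, where APOE4 can distort axons during adulthood without breaking them. Hold off on "unaffected."

Learn your species' normal routes from controls. Then, blind to strain, divide axons showing extra square turns, unusual diagonals or anterior hooks by all axons scored, and compare by chi-squared test. Keep degeneration counts separate, and inspect L4 larvae for earlier onset. These criteria come from one C. elegans laboratory, so adopt them only if your lines' scores follow bagging in fertile siblings.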